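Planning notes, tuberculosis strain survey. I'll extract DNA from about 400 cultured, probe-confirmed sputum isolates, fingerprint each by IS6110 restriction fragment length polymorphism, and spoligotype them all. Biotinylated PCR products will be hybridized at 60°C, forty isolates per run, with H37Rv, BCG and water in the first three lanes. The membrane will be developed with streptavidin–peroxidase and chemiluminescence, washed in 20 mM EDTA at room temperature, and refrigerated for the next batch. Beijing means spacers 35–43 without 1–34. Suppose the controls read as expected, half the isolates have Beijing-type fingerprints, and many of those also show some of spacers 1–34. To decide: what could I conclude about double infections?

The membrane is never stripped. Room-temperature EDTA leaves biotinylated products hybridized, so they can light up again in later runs. A Beijing isolate in a lane previously used for another strain would appear to have some of spacers 1–34, just like a double infection. The controls would miss this because they always occupy the same lanes.

I therefore can't infer double infections from these patterns. Check whether the extra spacers match each lane's earlier occupants, and whether the first run lacks them. Strip between runs with 1% SDS at about 80°C, confirm that the membrane develops blank, and retype the suspect isolates. Confirm any persistent mixtures by MIRU-VNTR or single-colony typing.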